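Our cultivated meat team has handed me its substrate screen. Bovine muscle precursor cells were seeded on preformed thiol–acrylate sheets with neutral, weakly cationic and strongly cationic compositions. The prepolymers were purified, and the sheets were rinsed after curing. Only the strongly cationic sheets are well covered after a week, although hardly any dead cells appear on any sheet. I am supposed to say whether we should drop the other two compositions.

Dialyze the finished gels for several days and compare them with rinsed ones before dropping anything. That will be my advice, because clean starting materials do not guarantee a clean network. Unbound polymer or solvent probably impedes attachment, and strong charge can offset it, so our screen may have penalized two usable compositions. The scarcity of dead cells proves nothing, since unattached cells wash away.

First, I will prepare discs of all three compositions and assign them to rinsing alone, rinsing plus ethanol, or dialysis plus ethanol. I will stagger casting so they share a seeding day. Dialysis means a large excess of water, renewed daily, and I cannot assume that overnight will do. The ethanol step is one hour at 70%, and the middle group tells me whether that alone helps.

Next, every disc gets three sterile PBS washes and one hour in medium at 37°C. I will seed tissue culture plastic alongside them and count after a few hours to distinguish attachment from growth. On days 3 and 7, I will record live density, spread area and circularity, which is 4π × area/perimeter². Shape matters because cells on weakly charged gels can remain round even when numbers recover.

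Then I will calculate cationic density divided by neutral density within each treatment and run a two-way ANOVA on biological replicates, looking for a charge-by-purification interaction. If the ratio drops toward one because the neutral discs fill in, we do not need a cationic network.

Finally, I will lengthen dialysis until neutral counts level off, and remeasure stiffness and swelling in PBS because ester crosslinks can hydrolyze.

Support for this comes from one cell line and polymer system in serum, and the responsible substance is unknown. Our muscle cells could still need adhesive motifs, especially without serum. Until I have checked, our ranking applies only to the sheets as prepared.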